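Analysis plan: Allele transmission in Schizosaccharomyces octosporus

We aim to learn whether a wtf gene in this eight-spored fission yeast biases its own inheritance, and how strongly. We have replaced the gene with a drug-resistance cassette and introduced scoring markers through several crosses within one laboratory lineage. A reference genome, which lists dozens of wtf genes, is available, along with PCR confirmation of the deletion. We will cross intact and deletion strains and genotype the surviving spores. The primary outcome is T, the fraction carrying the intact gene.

Parental verification will precede mating. In S. pombe, a paralog can acquire driver sequence during an ordinary cross, apparently by gene conversion, and become an antidote. Our target and marker checks would miss this, and drive could look weak or absent. The laboratory evidence is one traced event, and the frequency in either species is unknown, so we will examine our own strains.

1. We will rank the other wtf genes by protein similarity to the target's poison. Close antidote-only paralogs, which lack the short poison transcript or its start codon, will come first, including imperfect matches.
2. In both actual parents, we will amplify the target and each candidate from unique flanking DNA and Sanger-sequence the entire genes. Band sizes miss substitutions, and short reads can map to the wrong copy. If candidates are numerous, we will use long-read genome sequencing.
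3. We will align each allele to its reference, the other parent's allele and the driver, looking for copied tracts, particularly in the last exon, and comparing repeat counts and C-terminal residues.
4. If a suspect appears, we will substitute a verified stock or delete that locus in both parents. Crosses with and without it will determine whether it suppresses, since similarity only nominates candidates.

The suppressor-free cross will supply the primary T and the fraction of unprotected spores killed, k = 2 − 1/T. For crosses containing a fully effective suppressor, we predict T = 1/[2 − k(1 − p)], where p is the fraction of driver-free spores inheriting it. With recombination fraction r between the loci, p is r if only the driver parent carries it, 1 − r if only the deletion parent does, and 1 if both do. We will estimate r from driver-bearing spores only, because killing distorts the other classes. In double heterozygotes, spores lacking both genes should be depleted.

This screen cannot find unrelated suppressors. Before reporting inactivity, we will test a single integrated copy in a divergent isolate against an empty-vector control.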